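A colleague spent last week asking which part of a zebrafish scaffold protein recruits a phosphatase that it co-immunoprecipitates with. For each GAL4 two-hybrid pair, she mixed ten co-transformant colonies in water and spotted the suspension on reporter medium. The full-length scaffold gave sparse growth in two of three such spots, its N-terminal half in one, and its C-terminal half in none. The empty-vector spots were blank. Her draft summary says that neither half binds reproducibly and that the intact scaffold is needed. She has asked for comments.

These spots do not show that the intact scaffold is needed. True partners can trigger the reporters in as few as one colony in five to one in twenty. Mixing colonies conceals that proportion and can produce just this sort of sparse, erratic growth. At one in twenty, the probability that a pool of ten has no responder is 0.95^10, or 60%. Requiring growth in every spot can thus discard a real binder.

She should retest each construct as 100 individual patches, beginning with the full-length protein, and give both empty-vector controls equal numbers. Each colony goes on a plasmid-selection plate and on an X-α-Gal plate that also lacks histidine and adenine. On a single day, three to five days later, she should record the share of viable colonies that grew blue.

The criterion is an excess over controls, assessed by Fisher's exact test, that appears again in a new transformation. Most colonies may still fail. Nobody knows how many protein pairs behave this way, but her counts will show whether this one does. Any half that responds rarely should also be checked by pull-down.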